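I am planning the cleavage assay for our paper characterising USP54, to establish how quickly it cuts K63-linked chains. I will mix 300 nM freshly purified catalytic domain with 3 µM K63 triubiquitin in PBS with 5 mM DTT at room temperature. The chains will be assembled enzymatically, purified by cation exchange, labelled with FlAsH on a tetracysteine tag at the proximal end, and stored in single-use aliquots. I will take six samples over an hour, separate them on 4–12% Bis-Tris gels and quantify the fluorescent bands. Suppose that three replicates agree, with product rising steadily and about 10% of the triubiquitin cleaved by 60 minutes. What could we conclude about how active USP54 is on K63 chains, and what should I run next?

I'll start with the rate. Cleaving 10% of 3 µM gives 0.10 × 3 = 0.3 µM product, and dividing by 0.3 µM enzyme gives one cleavage per enzyme per hour. It is tempting to call USP54 a sluggish enzyme, but does that number belong to the enzyme or to this assay?

Fresh protein and DTT make storage damage or oxidation unlikely, and single-use aliquots avoid repeated thawing. Steadily rising product argues against rapid enzyme death, while 10% conversion leaves little room for substrate depletion. PBS at room temperature is mild. USP54 might prefer longer chains or need other domains, but that would limit how far I generalise without making this measurement wrong.

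The labelling bothers me more. It comes after the cation exchange, with no stated cleanup, so free FlAsH and its dithiol ligand could enter the reaction. FlAsH contains trivalent arsenic, which binds closely spaced thiols, and USP54 depends on a catalytic cysteine and cysteine-containing zinc sites. DTT at 5 mM may protect it, but I cannot assume complete protection. The attached label might also hinder binding at the proximal ubiquitin. Either effect would recur in every replicate, so agreement does not exclude it.

Would a longer time course or a kinetic titration settle this? Both would use the same suspect material, and adding more substrate would also add more of any inhibitor. I need chains that have never met FlAsH.

For now, I would conclude only that the domain cleaves this labelled preparation at about one turnover per hour, which may understate its K63 activity. Next I would run the same time course on labelled chains, unlabelled chains from the same assembly, and unlabelled, tag-free chains with and without a matching amount of labelling mixture, reading all by total-protein stain. Slowing by the mixture would indicate carryover, slowing only on labelled chains would implicate the attached label, and uniformly slow cleavage would support low activity under these conditions. I lean towards faster cleavage without FlAsH, though with only moderate confidence.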